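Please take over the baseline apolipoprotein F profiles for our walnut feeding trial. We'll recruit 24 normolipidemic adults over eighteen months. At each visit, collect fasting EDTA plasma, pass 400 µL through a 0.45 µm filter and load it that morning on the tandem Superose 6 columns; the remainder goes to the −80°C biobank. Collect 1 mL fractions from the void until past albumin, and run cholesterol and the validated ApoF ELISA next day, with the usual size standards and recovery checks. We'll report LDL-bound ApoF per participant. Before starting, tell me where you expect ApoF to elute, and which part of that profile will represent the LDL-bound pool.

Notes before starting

Mature ApoF is only about 30 kDa, so on its own it would come off around or after albumin. In plasma, though, it travels on lipoproteins, and the column will sort it by the size of its carrier. In fasting normolipidemic people I expect most on particles of HDL density, with a smaller share on LDL. The tallest cholesterol peak and the tallest ApoF peak therefore probably won't coincide.

Could handling move it between carriers? Freezing can damage lipoproteins, and prolonged warmth lets LCAT and CETP remodel them. But my aliquot goes on the column the morning it is drawn, and only the remainder is frozen, so eighteen months of recruitment creates no difference in storage age. EDTA also limits oxidation. The filter pores are roughly twenty times the diameter of LDL, and fasting plasma should contain almost nothing large enough to be sieved out.

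Could it come off during the run? Dilution can strip loosely bound apolipoproteins, but gel filtration in physiological buffer is gentle, without the salt and force of ultracentrifugation. I'm collecting past albumin, so substantial release should show as trailing or late signal, while sticking to the column would show as poor recovery. The existing checks cover both.

That leaves overlap between carriers. The main ApoF particle should be several hundred kilodaltons, placing it toward the early side of HDL, where I could mistake its leading edge for small LDL. Still, LDL is a few megadaltons, and tandem Superose 6 columns should put the peaks several 1 mL fractions apart. Each participant's cholesterol trace will locate LDL even if retention drifts.

My forecast is a major ApoF peak at or just ahead of HDL cholesterol, a smaller, earlier one aligned with LDL cholesterol, and little at the void or albumin. I'm fairly sure of that order, less so of the proportions. I'll run the protocol as written and report ApoF summed across the LDL cholesterol peak as the LDL-bound pool.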